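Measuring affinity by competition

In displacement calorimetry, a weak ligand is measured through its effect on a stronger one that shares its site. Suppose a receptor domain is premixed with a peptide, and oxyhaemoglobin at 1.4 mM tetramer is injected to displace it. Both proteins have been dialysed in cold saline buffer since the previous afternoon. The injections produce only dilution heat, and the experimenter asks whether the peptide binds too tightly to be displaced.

Prepare both proteins anew, with fresh 1 mM β-mercaptoethanol in the dialysis buffer, and repeat with and without peptide. Unprotected millimolar oxyhaemoglobin can become unable to bind after one night at 4 °C, which mimics complete competition. Oxidation is the suspected cause, though the effect's generality is untested.

If the receptor or peptide needs disulphides, omit the reductant and promptly titrate receptor, with and without peptide, into freshly gel-filtered 20–40 μM haemoglobin.

Subtract matching dilution blanks, and infer competition only when the peptide-free control shows binding.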